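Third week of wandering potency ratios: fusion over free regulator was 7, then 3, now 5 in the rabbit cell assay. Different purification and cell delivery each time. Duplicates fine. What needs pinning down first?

Pin down the assay first, because protein prep and cells have changed together. Good duplicates only show that pipetting within a run is sound.

Run all three retained fusion preps against one free regulator stock on the same day, with one cell delivery and one serum lot. If they agree, suspect the cells or serum. Standardize cell count and age, and titrate serum for each delivery to about 70 to 80% lysis. If they differ, check concentration, aggregation by size exclusion and clipping on a gel.

Look at the two IC50s separately too, to see which is moving, and freeze single-use reference aliquots for every plate. A spread of 3 to 7 is plausible for a ratio of two hemolytic IC50s. But if your fusion carries two CR1(1-10) units, expect a molar ratio well above two in this alternative pathway assay with human serum, probably because they bind neighboring C3b together. A prep that stays at 3 or below may have lost one unit, even if it passes a classical assay.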